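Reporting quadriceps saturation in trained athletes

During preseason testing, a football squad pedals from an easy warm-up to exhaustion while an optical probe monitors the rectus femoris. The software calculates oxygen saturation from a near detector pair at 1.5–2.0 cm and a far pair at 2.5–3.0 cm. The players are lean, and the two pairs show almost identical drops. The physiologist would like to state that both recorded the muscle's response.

Measure fat thickness beneath the probe in every player, and relate it to the drop before making that statement. Slope-based oximetry largely cancels thin absorbers such as pigment, but millimeters of fat contribute to both pairs. Since fat desaturates less than working muscle, matching drops may both be too small.

For each pair, obtain total hemoglobin from its oxygenated and deoxygenated forms, HbT = HbO + HbR, and calculate SmO2 = 100 × HbO/HbT. Subtract the exhaustion value from the warm-up value. Plot and fit drop = a + b × thickness, giving b with its confidence interval. A negative slope favors dilution once sex and fitness have been considered. A flat one is inconclusive in a small or uniform squad.

Also evaluate 100 × (HbT_far − HbT_near)/HbT_near. Positive values suggest hemoglobin-rich muscle lying under fat.

Report thickness-dependent drops as probably attenuated, and allow for thickness when comparing players. Without that measurement, declare fat's contribution unknown. The available evidence is too slight to justify a correction factor.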